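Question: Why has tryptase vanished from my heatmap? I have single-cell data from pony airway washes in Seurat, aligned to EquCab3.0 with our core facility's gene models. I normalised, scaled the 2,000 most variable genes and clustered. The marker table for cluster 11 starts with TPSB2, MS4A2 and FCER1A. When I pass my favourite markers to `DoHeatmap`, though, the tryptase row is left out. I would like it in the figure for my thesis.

Best answer: Tryptase can go missing from horse data because of the reference. In at least one EquCab3.0 annotation it appears to be named RET, so the expected symbol finds nothing and mast cells seem to express an unlikely kinase. That situation calls for examining the protein encoded by the odd marker.

Your marker table already lists TPSB2, however, right beside MS4A2 and FCER1A. Your gene models therefore use a tryptase symbol, and its counts are in the right cells. You have a routine plotting problem.

By default, `DoHeatmap` draws from the scaled data and omits any gene that is not there. You scaled only the variable genes, whereas marker testing uses the normalised data. Put your chosen symbols in a vector called `genes`, spelling TPSB2 exactly as in the table, and run this:

`obj <- ScaleData(obj, features = union(VariableFeatures(obj), genes))`

Then call `DoHeatmap(obj, features = genes)` again. If the row is still absent, make sure the active assay is the one you used for marker testing. Nothing needs renaming.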